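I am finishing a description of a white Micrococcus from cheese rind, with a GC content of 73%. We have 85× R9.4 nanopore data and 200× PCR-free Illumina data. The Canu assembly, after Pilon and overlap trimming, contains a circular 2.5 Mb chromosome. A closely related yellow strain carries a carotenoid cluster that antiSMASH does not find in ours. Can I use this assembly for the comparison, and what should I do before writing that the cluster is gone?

Yes, this assembly is suitable, because Canu built it from your nanopore reads.

A missing cluster at 73% GC would worry me if the contigs came from hybrid Unicycler or SPAdes. Those programs start with a short-read graph, and sequence missing from it may never be restored, even with PCR-free depth and long-read coverage like yours. At this GC content the shortfall can top a tenth of the genome, whereas hybrids at 30–68% can be close to complete. I would then ask you to assemble the long reads on their own, polish them and align the two versions.

Your Illumina reads entered only at polishing, where poor coverage leaves sequence uncorrected but still in place. Carry on with an ordinary strain comparison.

1. Take the yellow strain's cluster with several kilobases from each side, and align it to all your contigs as nucleotides. Leftover R9.4 indels can hide genes from antiSMASH.
2. If the cluster turns up with frameshifts, look for uniquely mapped Illumina reads there before calling any gene broken.
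3. If only the flanks turn up, note where they meet, and make sure this is not simply where the circular contig was opened.
4. Map your raw nanopore reads to the yellow strain. Coverage throughout the cluster means that your isolate has it. No cluster-specific coverage, with reads passing directly between the flanks, supports its loss. Different groups get different results from the same assemblers, so let this check settle the matter for your strain.
5. Write "absent" if the assembly and reads agree that it is missing, and state how you assembled and polished. If the reads are ambiguous, write "not detected in this assembly".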